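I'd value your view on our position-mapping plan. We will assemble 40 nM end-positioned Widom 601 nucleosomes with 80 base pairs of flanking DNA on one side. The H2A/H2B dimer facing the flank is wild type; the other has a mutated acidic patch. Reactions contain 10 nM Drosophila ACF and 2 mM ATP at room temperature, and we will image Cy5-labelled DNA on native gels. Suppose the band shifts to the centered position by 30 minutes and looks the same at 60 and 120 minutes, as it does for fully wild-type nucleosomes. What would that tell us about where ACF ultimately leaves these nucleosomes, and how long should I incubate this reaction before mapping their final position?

Taking a stationary gel band as an endpoint works for symmetric nucleosomes because ACF moves them faster toward the longer flank and responds equally to both faces. The opposing rates balance at about 40 base pairs per side, and any displacement is quickly corrected. Reaching the center and reaching steady state are then the same event.

Here that symmetry is missing. ISWI motors depend strongly on the acidic patch on the side where DNA enters. Movement onto the long flank uses the wild-type dimer, so initial centering should look normal. The return movement depends on the mutant dimer and should be much weaker. At the center, the forward rate would therefore still exceed the reverse rate, carrying the nucleosome onward ever more slowly as the remaining flank shortens.

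The unchanged band might seem to exclude this, but gel mobility is least sensitive to position near the center, where a drift of 10 to 20 base pairs could pass unnoticed. Also, 120 minutes is only four times the interval allowed for centering. If short flanks slow sliding tenfold to thirtyfold, further travel could take 5 to 15 hours.

ATP exhaustion is an unlikely explanation for the plateau, since even two hydrolysis events per second per enzyme would consume only about 0.15 mM in two hours. Substoichiometric ACF evidently suffices to shift the population. Loss of enzyme activity matters more, because over a long incubation it could freeze an intermediate position.

The result would show that ACF brings these nucleosomes near the center, without establishing that they stay there. Slow drift toward the far end is a substantial but unproven risk. Incubate for about 16 hours, a rough kinetic estimate, replenishing ACF and ATP midway. Map a two-hour aliquot alongside, and if the positions differ, report the later one as the position reached by 16 hours.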